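Read hastily, a negative result from a rock weathering experiment says that no new minerals formed. You extract the weathered grains and subtract the yield from fresh ones. But fresh grains can yield more, probably because crushing leaves reactive surfaces, so the subtraction can conceal real products.

Fly researchers meet something similar when they silence neurons with tetanus toxin. The inactive version used as a control can itself weaken behaviour, possibly through indirect toxicity, making the total deficit look smaller. Both baselines have already moved in the direction being tested.

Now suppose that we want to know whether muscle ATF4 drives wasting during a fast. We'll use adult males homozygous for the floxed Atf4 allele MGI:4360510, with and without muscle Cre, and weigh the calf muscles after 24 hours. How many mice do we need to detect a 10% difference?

That calculation assumes that the controls are normal, yet they have been altered too. The insertion corresponds to the crushing or the inactive toxin, and any ATF4 it removes comes off our effect size.

Here it can remove everything. This allele's cassette disrupts the first splice donor, making it null without Cre. Protein evidence comes only from one colony's ganglia, but muscle is probably affected, and then no sample size will help.

Before calculating, sequence the junctions and compare ATF4 in Cre-negative homozygotes and wild-type littermates, using thapsigargin-treated muscle cultures. If only wild types respond, switch to a validated allele and calculate numbers for that.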